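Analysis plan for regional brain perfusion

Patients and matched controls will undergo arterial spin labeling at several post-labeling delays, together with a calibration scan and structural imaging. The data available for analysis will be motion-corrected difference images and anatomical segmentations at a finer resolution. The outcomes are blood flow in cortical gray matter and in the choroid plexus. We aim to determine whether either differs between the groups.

Each voxel's difference signal is a mixture of label in gray matter (GM), white matter (WM) and cerebrospinal fluid (CSF), where it decays slowly. Conventional two-tissue correction misassigns the CSF share, raising estimates by around 10% in cortex and 30% in plexus at ordinary timings. Unequal CSF volumes could therefore mimic a group effect.

Our primary model will include all three compartments. We will resample their fractions, p, into perfusion space and remove a fitted arterial component from the data. For each delay, least squares over 5×5 neighborhoods will give the pure signals, m, in ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF. Kinetic fitting of mGM will yield flow, once the plexus is verified as labeled GM.

The CSF coefficient retains arterial signal and will not be reported as blood–CSF exchange.

Because better accuracy is established only in simulation, we will refit without CSF and plot relative differences by delay and in 10% GM bins, excluding voxels above 30% WM. Nearly pure GM should barely change.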